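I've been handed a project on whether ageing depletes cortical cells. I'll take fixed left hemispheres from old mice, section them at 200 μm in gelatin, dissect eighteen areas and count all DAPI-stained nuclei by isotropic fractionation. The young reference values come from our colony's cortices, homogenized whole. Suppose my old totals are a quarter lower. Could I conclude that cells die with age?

A reviewer might suspect that neuronal markers fade in old tissue, but my counts use no antibody.

However, only one group gets taken apart into many fragments. Tiny losses repeated over enough pieces can make the more heavily handled group look poorer, whatever its biology.

That group is my old mice, so the error would imitate cell death. Sectioning and microdissection alone can reduce summed counts by 25-30%, probably through unseen losses in cutting and transfer. A drop of a quarter would establish nothing about age.

I'll keep each old mouse's right hemisphere unsectioned, count its cortex whole using matching boundaries, and compare those totals with the young ones. For the regional figures, I'll multiply by each animal's intact total divided by its regional sum. A borrowed factor of 1.4 would serve for rough estimates, but it is too uncertain to decide an age effect, so I'll measure my own.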